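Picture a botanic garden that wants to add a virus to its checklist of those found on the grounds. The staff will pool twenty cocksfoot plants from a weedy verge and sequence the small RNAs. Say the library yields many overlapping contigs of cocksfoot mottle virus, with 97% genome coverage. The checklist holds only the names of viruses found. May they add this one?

Match the evidence to the claim before you order any more work. Here the claim is a name on a checklist, and the evidence is many contigs covering almost the whole genome. For that purpose sequencing is enough, because the viruses it calls in grasses are borne out by RT-PCR.

When would I stop you? I would object if you said that a second verge was free of the virus because its library had no contigs. Deep sequencing can come up empty on a grass pool in which most plants are RT-PCR positive, and this handsome library would set no detection limit for that one. I would also object if you took 97% coverage to mean that most of the twenty plants were infected. Those questions call for RT-PCR on every pool, followed by individual tests within the positive ones.

The garden asks neither question. Whether one plant or all twenty supplied those reads, the entry is equally true. They should add the virus to the checklist and file the assembly as its evidence.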